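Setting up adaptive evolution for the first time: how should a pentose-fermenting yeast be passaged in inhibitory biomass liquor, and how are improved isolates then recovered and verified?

Use serial transfer in diluted liquor, raising the strength as growth improves. First test 20 to 80% liquor and pick the level that roughly halves the parent's growth rate. Add the nutrients your process will use, adjust to pH 5.5 to 6.0 and filter sterilize. Freeze one lot in portions, since toxicity drifts.

- Run three independent lines, each 25 to 50 mL in a 125 mL flask at 28 to 30 °C and 150 rpm.
- Inoculate at OD 0.1 to 0.2 and transfer once xylose is being consumed, typically every two to three days. Earlier transfers mainly select for growth on glucose.
- Raise the strength by 5 to 10 percentage points after three good passages. Keep the previous flask so you can step back.
- Freeze samples in 20% glycerol at −80 °C weekly, checking microscopically for contamination.

When gains level off, often after 100 to 300 generations, plate on liquor agar. Pick 20 to 30 colonies per line, screen them in deep-well plates, then restreak the best twice and freeze them.

To verify that gains are inherited, grow the finalists without inhibitors for about 20 generations, then compare them with the identically grown parent in triplicate flasks. Measure xylose uptake, ethanol yield and xylitol, because better growers can be worse fermenters. If you use dense inocula, test both glucose-grown and xylose-grown cells, since an isolate may have improved at switching to xylose under acetic acid stress or at fermenting it once induced, and either inoculum alone can miss a gain. Confirm the winners' species by ITS sequencing and test a second liquor lot.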